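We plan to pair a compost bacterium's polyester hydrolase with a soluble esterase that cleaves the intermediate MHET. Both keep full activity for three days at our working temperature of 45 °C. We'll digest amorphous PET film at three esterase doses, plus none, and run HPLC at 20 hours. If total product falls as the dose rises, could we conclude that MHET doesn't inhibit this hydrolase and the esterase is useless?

Many would first suspect heat inactivation, but your enzymes outlast the assay comfortably. The weakness is that a single early reading would be judging a delayed benefit. A measurement shows help minus harm, and when only the harm is immediate, the sign can reverse with time. At 20 hours your film may have released too little MHET for its removal to offset any hindrance from the esterase. You could discard a useful partner and overlook real inhibition.

With powdered PET, free MHET hydrolase can depress one-day conversion even at low doses, despite purer product, yet show an intermediate optimum at two days. The evidence across groups is inconsistent, and film may differ, so check before drawing either conclusion. Follow every dose at 12, 24, 36 and 48 hours, and longer if the gaps are closing. Test inhibition directly by spiking esterase-free reactions with realistic MHET concentrations, subtracting the spike from the products. Then judge the esterase at the time you would actually harvest.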